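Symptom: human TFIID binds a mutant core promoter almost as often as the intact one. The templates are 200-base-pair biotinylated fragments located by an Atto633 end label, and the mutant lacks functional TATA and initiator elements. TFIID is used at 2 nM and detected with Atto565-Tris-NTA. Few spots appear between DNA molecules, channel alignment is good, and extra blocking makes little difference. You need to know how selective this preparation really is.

**Possible cause:** The protein's label may be sticking to Atto633. This happens only where DNA sits, so a clean background does not exclude it. Bleached dye stays on the template and might stick too.

**Remedy:** Detach the dye between mapping and protein injection. Remake both promoters with an NdeI site about six bases into the labeled primer, confirming a single cut that spares the footprint and flanking DNA. Load and map them one after the other in the same field, using dim light and fiducial beads. Without moving the stage, digest with the lasers off, using conditions piloted against a no-enzyme control. Rinse thoroughly, reimage, correct drift, and reject surviving spots. Begin recording, add TFIID, and count events at the saved positions.

**Verification:** Check tethering by staining a spare digested chamber. The interaction has only been described qualitatively, on a polystyrene coating, so test cut and uncut mutant DNA with labeled TFIID and with label alone. If they match, digestion is unnecessary. Poor discrimination that survives cutting may be real, as it can be for TBP alone.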